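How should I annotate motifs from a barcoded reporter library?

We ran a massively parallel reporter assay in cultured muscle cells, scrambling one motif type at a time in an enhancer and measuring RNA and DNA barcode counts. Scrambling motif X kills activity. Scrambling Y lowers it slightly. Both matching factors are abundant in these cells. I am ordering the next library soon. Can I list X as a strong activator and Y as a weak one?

Leave both unassigned, and put an X+Y double scramble in that order. The protein at X may work by blocking repression from Y. If so, Y would look unimportant whenever X is intact, even though it can silence the enhancer. The double is worth making although the X single is already dead, since activity could come back.

Include the original and both singles in the same pool. Calculate RNA/DNA for each, normalized to shared controls, and take two differences: Y scramble minus original, and double minus X scramble.

If the first is around zero or slightly negative and the second is clearly positive, X counters repression through Y, and might activate too. If both are positive, Y is an ordinary repressive element opposing X. If nothing recovers, X remains plausibly activating, though it could oppose a repressor you haven't tested.

Knocking down the X factor won't decide this, because both explanations predict lower activity. Check your scrambles for overlapping motifs, and attach the labels to sequences until you know what binds them.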